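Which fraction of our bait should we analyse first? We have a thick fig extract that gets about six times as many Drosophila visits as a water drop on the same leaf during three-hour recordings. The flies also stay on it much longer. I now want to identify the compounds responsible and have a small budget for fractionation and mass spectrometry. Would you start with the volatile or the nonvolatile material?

First establish that there is an ingredient effect to chase. A droplet of plain agar can outdraw water by a similar margin and keep flies there longer, without offering food.

Offer extract and unsweetened, undyed agar together, matching volumes, randomising sides and checking that the agar persists for three hours. In other arenas, offer agar and water to see how much your flies respond to the blank alone. Analyse visits and contact time within each pairing. If agar beats water but extract does not beat agar, your sixfold difference does not yet justify hunting for an attractant.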